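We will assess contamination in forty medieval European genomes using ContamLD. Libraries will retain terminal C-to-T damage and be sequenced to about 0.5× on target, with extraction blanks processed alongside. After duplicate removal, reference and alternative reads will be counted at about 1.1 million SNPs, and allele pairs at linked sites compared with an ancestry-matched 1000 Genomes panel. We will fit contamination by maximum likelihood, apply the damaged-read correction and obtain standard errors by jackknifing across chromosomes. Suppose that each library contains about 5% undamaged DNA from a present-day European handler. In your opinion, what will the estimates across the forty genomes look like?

The estimates should cluster around 5%, with noticeable scatter between genomes. As a rough guide, expect standard errors of one to a few percentage points, so many values will fall around 3–7% and the least informative libraries will stray further.

A European handler might seem hard to detect in European genomes, but the method does not require an ancestry difference. An unrelated person carries different haplotypes at many loci, so their reads weaken the associations between linked alleles in the sample. Medieval Europeans are also well represented by present-day European panels, which keeps reference mismatch modest.

The damage correction suits this contaminant. Because the handler's DNA is undamaged, reads with terminal C-to-T changes will be almost entirely endogenous. They provide a nearly clean baseline, and subtracting it removes shared bias while preserving the contamination signal.

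Coverage mainly limits precision. At 0.5×, only some linked SNP pairs have reads at both sites, and far fewer have damaged reads at both. Weakly damaged libraries will therefore have the noisiest corrected estimates, and some individual confidence intervals may include zero. Averaging across forty genomes should reduce that random error about sixfold, leaving a mean close to 5%.

The design should reveal the contamination clearly across the collection. Report each estimate with its standard error, and do not interpret a difference such as 4% versus 6% as evidence that one library is cleaner.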